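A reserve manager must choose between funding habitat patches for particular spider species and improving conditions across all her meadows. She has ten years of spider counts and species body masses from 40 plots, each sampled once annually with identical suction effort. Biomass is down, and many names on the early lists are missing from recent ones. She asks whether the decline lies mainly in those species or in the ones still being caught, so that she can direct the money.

With only one sample per plot and year, nothing yet shows how many names would differ between two lists made on the same day.

**1. What must she establish before choosing?**

She needs the apparent loss that sampling alone produces. For each sample of N spiders, she draws k from a Poisson distribution with mean N/2, rejecting draws that leave a half empty. She randomly deals k spiders into A and the rest into B. In both directions, she calculates loss (minus the biomass of species only in the first half), gain (the biomass of those only in the second) and shared change (the remainder). These represent zero elapsed years.

Raw losses would exaggerate the case for targeted patches. Subtracting a shuffle of pooled years with fixed totals could erase a general decline, hiding the case for meadow-wide work.

**2. How does she measure change from there?**

She compares years using those very halves, A to A and B to B, in biomass per half-sample. Whole samples miss fewer species and would not match the baseline.

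Starting from each of the first five years, she keeps lags with at least two year pairs. She regresses each component on lag, including zero, with random effects for plot and both years, using sign(x)√|x| if residuals have heavy tails. From 1,000 random subsets without repeated plot-years, she reports the median and the 2.5th and 97.5th percentiles.

**3. When should the result guide spending?**

Growing losses with stagnant gains justify examining the missing species, although they may just have become scarce. Flat losses with falling shared biomass favor broader work.

Either pattern should survive changing the starting window, omitting lag zero, and dropping species found in under 10% or 30% of plots. She should also plot the baseline and coverage (1 − singletons/N) by year. Splitting has had little field checking and misses clumping and weather effects, so some true duplicates and her weather records are worth examining.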